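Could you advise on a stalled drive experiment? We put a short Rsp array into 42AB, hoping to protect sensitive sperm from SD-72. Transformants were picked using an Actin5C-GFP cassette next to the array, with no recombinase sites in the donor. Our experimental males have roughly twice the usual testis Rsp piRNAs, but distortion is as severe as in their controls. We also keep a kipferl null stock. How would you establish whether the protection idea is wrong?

Most people would set up more crosses and sequence more deeply. Both would sharpen your measurements of an allele that may be misleading you. Actin5C is a strong promoter, and inside a heterochromatic cluster it might change transcript production or routing so that the extra RNAs are detectable but do no work. The evidence comes from just one construct with another promoter, and the mechanism is conjecture, but I would not trust your null while GFP remains.

Put your effort into deleting that cassette, promoter included. Without loxP sites, you will need to cut on either side with Cas9 or rebuild with a floxed marker and use Cre. Recover GFP-negative chromosomes, remove the enzyme source, and use PCR to verify the deletion and the surviving array.

Then put the original, GFP-positive and GFP-deleted chromosomes into the same background and sequence testis small RNAs from the genotypes you score. Don't dismiss a modest increase, as less than twofold can matter. Watch 42AB's own output too, ideally against an empty insertion with no marker.

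Cross at least ten males of each genotype individually. For a male with D driver and N non-driver offspring, calculate D/(D + wN). Obtain w, the driver to non-driver ratio, from heterozygous females, so that poor survival isn't mistaken for protection.

Use your kipferl stock to try raising RNAs from native Rsp, but first confirm the rise by replicated small RNA sequencing of testes from mutant SD-72 males. An increase there is not established, and longer transcripts or ovarian piRNAs are no substitute. The mutation also affects other repeats, so it can only corroborate.

Finally, add other SD haplotypes, checking which deplete Rsp piRNAs relative to a non-driving control with equal Rsp copy number. Those are likeliest to respond.

If protection emerges after deletion and the native increase agrees, GFP probably concealed it. If the deleted allele overexpresses without protecting, reject the idea only for that dose and haplotype.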